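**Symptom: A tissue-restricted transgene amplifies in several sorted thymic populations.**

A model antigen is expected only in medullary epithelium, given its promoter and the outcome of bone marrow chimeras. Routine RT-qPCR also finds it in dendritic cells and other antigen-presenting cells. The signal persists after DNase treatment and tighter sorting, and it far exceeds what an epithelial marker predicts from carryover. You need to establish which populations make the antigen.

**Possible cause:** Routine cDNA can include antisense transcripts, although true expression remains possible. Promoters and chimeras cannot predict RNA distribution: RIP-mOVA amplifies across antigen-presenting subsets, whereas RIP-OVAhi amplifies only in mature medullary epithelium.

**Remedy:** Resolve the strands in your own line.

1. Prime one reverse transcription with the reverse primer to measure sense copies (S), and another with the forward primer for antisense (A).
2. Quantify against standard curves and subtract a primer-free, enzyme-containing control. Use tagged primers if this control is high.
3. Report S and S/(S+A) per population.
4. Localize sense RNA in situ alongside cell markers.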